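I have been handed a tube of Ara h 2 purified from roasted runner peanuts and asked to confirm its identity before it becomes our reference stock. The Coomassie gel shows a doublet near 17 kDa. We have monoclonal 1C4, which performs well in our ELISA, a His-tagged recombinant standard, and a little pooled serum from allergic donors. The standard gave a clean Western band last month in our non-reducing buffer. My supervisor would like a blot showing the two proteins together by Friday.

On a Western blot, 1C4 can miss natural Ara h 2 from roasted peanuts completely unless the sample is reduced, while it sees folded recombinant protein either way. Last month's band therefore cannot validate that buffer for my tube. My instinct was to protect the disulfides, given the ELISA, but neither the fold nor the ELISA tells me what will bind on a membrane. I will reduce by default and include untreated lanes for comparison.

First, I will make 4× buffer with 200 mM Tris at pH 6.8, 300 mM DTT, 4% SDS, 40% glycerol and a trace of bromophenol blue, plus a batch lacking DTT. Each protein goes into both, at three volumes of sample to one of buffer, giving 75 mM DTT in the reduced tubes.

Next, I will heat at 95 °C for 10 minutes and load 2 µg per lane, spacing the sets apart because DTT diffuses. One gel gets Coomassie, and a duplicate goes onto nitrocellulose for 1C4 at 1:1,000, alkaline phosphatase anti-mouse at 1:5,000 and BCIP/NBT. I will probe another blot with the serum at 1:10 and then anti-IgE, since recognition of many epitopes depends less on preparation.

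I am looking for two natural isoforms around 16–18 kDa, with the tagged standard slightly higher. That signal in the reduced lane supports identity even if its non-reduced partner is empty. If stain and serum reveal what 1C4 misses, I should suspect epitope recognition before loss or misfolding. I will not estimate relative amounts from 1C4 intensity.

The evidence for this behavior is qualitative and its cause is unknown, so I should not blame roasting or start doubting our ELISA. My paired lanes will show how this batch behaves.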